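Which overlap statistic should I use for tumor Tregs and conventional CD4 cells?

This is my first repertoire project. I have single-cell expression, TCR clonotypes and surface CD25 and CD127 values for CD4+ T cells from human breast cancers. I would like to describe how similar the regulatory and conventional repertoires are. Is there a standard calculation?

Use Morisita–Horn, which is 2Σxy/(Σx² + Σy²), where x and y are each clone's frequencies in the two groups. However, your answer may depend most on where you put the CD25+CD127+ cells.

A blood template calls them conventional memory or activated cells. In breast cancers, they can look like activated Tregs and account for much of the sharing with Tregs. Calling them conventional can exaggerate overlap, while dropping them conceals a possible intermediate.

Make three groups: CD25-negative, CD25+CD127-low and CD25+CD127+. Only a few tumors underpin this advice, so compare the groups in your own samples. FOXP3, CCR8, LAYN and CTLA4 support a Treg-like label, whereas high CD40LG, TCF7 and ANXA1 without those genes support a conventional one. Confirm FOXP3 in the CD25+CD127-low group as well.

For each patient, give the three pairwise scores, the clones found in every group, and the fraction of Tregs with relatives in each other group. Check whether sort impurity could explain rare matches, and remember that sharing cannot show which population produced which.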